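Plain MRS broth can make a supernatant look toxic

Uninoculated MRS broth halves the MTT viability signal of bronchial BEAS-2B cells at about 3% v/v in 24 hours. H69 cholangiocytes need ten times as much. Supernatant doses therefore do not transfer between cell lines. Watch for this whenever you add bacterial products in broth to mammalian cells at a borrowed dose, such as 10%, or compare lines at one dose. You risk reporting broth damage as bacterial activity or selective killing.

Buffered Lactobacillus reuteri supernatant is about as toxic as plain MRS, even after passing through a 3 or 10 kDa filter. The broth itself causes most of that toxicity, although the responsible ingredient is unknown. The gap between lines possibly reflects stronger enzymatic and antioxidant defences in cholangiocytes, though different culture conditions could also explain it.

Before choosing a dose, run twofold dilutions of uninoculated, pH-matched broth from 40% to below 0.1% on each line, with untreated wells and cell-free blanks. Use your own medium and exposure time. Look for the highest concentration that leaves about 90% of the untreated signal.

If your planned dose exceeds that ceiling, the first thing to try, though unproven, is a much lower range. For BEAS-2B or an unfamiliar line, dilute buffered supernatant and broth side by side in twofold steps from 4% to 0.0625%. Normalise to matched broth only at or below the ceiling, because a control reveals broth damage without preventing it. Compare lines only at doses where both tolerate the broth.

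For greater exposure to vesicles or large molecules, dilute the material retained by a 10 kDa filter in RPMI-1640 instead of MRS. The dose needed to halve the signal rises about twofold in H69 and six- to ninefold in BEAS-2B. Some toxicity remains: over 48 hours, it starts at doses of about 10% v/v in H69 and 5% in BEAS-2B. This route also discards small molecules, and this supernatant's antibacterial activity goes with them.

Broth toxicity and the gap between these two lines hold by MTT at both 24 and 48 hours. Longer exposure lowers tolerance, and even H69 loses about a third of its signal in 10% broth by 48 hours. For other lines, broths or readouts, run the titration before assuming any dose is safe.

If broth alone leaves about 90% of the signal or more at your planned dose, proceed with a matched broth control. Otherwise, lower the dose or, for large molecules, replace the broth, and retest.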